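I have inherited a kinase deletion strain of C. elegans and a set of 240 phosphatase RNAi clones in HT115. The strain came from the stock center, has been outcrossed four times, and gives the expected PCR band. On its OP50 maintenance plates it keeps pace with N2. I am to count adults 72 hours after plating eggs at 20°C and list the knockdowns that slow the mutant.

My PCR checks only one locus. A background mutation can be nearly silent on OP50 yet severe on HT115 without RNAi, like the copper-importer mutation in RB2355. That could leave me no adults to count.

I will first time the outcrossed lines, N2 and an independent CRISPR deletion to mid-L4 on OP50 and pure empty-vector HT115. I need bleached eggs, since even 1% OP50 can mask the defect. I will keep lines that match the independent allele on both foods, then reconsider the 72 hours.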